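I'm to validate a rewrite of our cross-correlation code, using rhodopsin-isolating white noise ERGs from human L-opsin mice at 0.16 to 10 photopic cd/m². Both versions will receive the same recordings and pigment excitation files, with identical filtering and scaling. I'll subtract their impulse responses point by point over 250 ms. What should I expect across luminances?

This series crosses adaptation states, and a waveform that changes sign along the way can fool any rule that labels peaks by order. At about 2.5 to 10 cd/m², these mice can give a nearly full-sized inverted cone-like response. Other labs' findings vary, so anyone building rod curves should check polarity first and report inverted levels separately.

But my comparison labels no peaks, and both programs get identical input. Any inversion in the recording will appear in both outputs and cancel on subtraction.

If the rewrite is right, I expect zero difference at every luminance, apart from rounding. I'll run the whole series as planned, and treat anything larger as a discrepancy in the code.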